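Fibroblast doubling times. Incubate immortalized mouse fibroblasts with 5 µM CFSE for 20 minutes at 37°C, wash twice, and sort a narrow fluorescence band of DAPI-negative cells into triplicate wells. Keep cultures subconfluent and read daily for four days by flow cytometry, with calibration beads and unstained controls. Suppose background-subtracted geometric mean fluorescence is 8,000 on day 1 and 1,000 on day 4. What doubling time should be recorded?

Your signal falls eightfold, which is three halvings in the 72 hours between readings. Turning that into a doubling time depends on whether fibroblasts behave enough like the lymphocytes for which CFSE tracking was developed. Those cells are uniform in size, share the label about equally between daughters and retain it well after an initial loss.

Fibroblasts vary more in size, so their generation peaks can blur. Your narrow sort reduces that spread, and a geometric mean does not require resolved peaks anyway. Keeping the cultures subconfluent also avoids contact inhibition.

Retention matters more, because protein turnover removes dye without division. The steepest loss occurs in roughly the first day, as short-lived conjugates clear, and starting from day 1 excludes most of it. The remaining label is enriched on long-lived proteins. As a rough illustration, a residual half-life of one to two weeks would make the true doubling time 26 to 28 hours. Reaching 36 hours would require a label half-life of only three days. I would expect division to dominate in a rapidly growing immortalized line, with any residual loss making the estimate somewhat short.

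The dye could also injure cells or slow division by modifying their proteins. However, 5 µM for 20 minutes is an ordinary exposure that fibroblast lines generally tolerate. You select viable cells and allow a day for recovery, and the label becomes more dilute thereafter. Substantial lasting toxicity is therefore unlikely, and a growth lag should show in the daily readings.

Record a doubling time of about 24 hours, estimated by CFSE dilution over days 1 to 4. Fit log2 fluorescence against time using all four readings. Values near 4,000 on day 2 and 2,000 on day 3 would support a steady rate.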